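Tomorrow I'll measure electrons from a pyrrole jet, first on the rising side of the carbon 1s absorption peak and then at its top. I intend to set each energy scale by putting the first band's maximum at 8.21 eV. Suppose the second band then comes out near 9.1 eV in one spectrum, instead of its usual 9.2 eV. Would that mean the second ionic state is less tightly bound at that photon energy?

No, ionic levels don't depend on how I reach them. I'd suspect my anchor: on this resonance the first band's origin can become unrecognisable, while the second band changes much less. Pinning an excited peak at 8.21 eV would lower every binding energy. I'll add a scan several eV below resonance with matching settings and overlay everything using calibrated photon energies, with my alignment removed. If I can identify the origin, I'll anchor there. Otherwise I'll try the second band's peak, accepting it if it is measurable and steady across the scans.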